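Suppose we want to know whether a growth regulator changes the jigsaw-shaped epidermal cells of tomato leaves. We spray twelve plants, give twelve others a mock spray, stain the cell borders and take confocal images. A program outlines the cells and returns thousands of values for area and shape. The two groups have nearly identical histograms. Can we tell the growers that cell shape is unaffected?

We cannot yet. Software can miss large, deeply lobed cells, discarding the very evidence of increased lobing, and more images only repeat that loss. Draw a diagonal across each image and, blind to treatment, trace every complete, focused cell it touches. Calculate circularity, 4π × area / perimeter², and see whether the program missed the low values. Estimate the treatment effect both ways, with plants as replicates. If detection depends on shape or the estimates disagree, use your tracings. The evidence for this bias is limited to Arabidopsis, so tomato needs its own check.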